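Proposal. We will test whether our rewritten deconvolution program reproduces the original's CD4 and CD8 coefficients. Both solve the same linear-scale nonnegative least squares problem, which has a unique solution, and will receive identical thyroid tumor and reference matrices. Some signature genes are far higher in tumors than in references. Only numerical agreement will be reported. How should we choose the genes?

Review. One might fear that correct solvers could settle on different answers, but uniqueness excludes that. More interesting is that similar references compete to explain the same expression. A gene that is extreme in tumors can escape reference trimming, dominate the squared error, and lift one subset while depressing the other. A biological study finding r ≤ -0.3 would need to prune each tumor's top gene and refit repeatedly.

That distortion may well occur here, but it belongs to the mathematical solution itself. Two correct programs will reproduce it equally, so it cannot change whether they agree. Use the ordinary purity-screened signature, remove each reference's top 1% as usual, and compare the coefficients within numerical tolerance, without further pruning.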